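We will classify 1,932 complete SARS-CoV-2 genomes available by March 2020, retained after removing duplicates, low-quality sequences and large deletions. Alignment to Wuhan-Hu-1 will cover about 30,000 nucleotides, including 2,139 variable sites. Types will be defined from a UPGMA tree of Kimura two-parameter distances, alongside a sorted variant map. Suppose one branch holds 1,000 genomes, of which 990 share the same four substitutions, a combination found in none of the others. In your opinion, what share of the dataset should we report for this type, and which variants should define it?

The step I would question first is the tree. UPGMA assumes a constant evolutionary rate and equally distant tips, and genomes sampled over several months, differing by only a handful of substitutions, could give it unstable small branches. To change your answer, though, it would have to create the main group. It cannot put the same four substitutions into 990 genomes and withhold that combination from the rest. That pattern will appear in the variant map however the tree is built, and the Kimura correction is negligible at these distances. Another algorithm might move the ten exceptions, but they amount to only about half a percentage point.

The routine processing also deserves a thought. Alignment and base calling can create apparent variants near genome ends, gaps or primer sites, while uncalled bases can hide real ones. Four tightly linked artefacts in half of a quality-filtered collection are very unlikely. Missing calls could easily explain some of the ten exceptions, however, so look at those positions directly.

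Finally, if removing duplicates meant collapsing identical sequences from different patients, it would thin out common genotypes. That, along with uneven sequencing between countries, matters for estimating prevalence among infections, but does not alter the share of your retained dataset.

I would report the type as 1,000 of 1,932 genomes, or 51.8%, defined by the four shared substitutions together. Add that 990 genomes, which is 99% of the type and 51.2% of the dataset, carry the full signature, and that none outside the branch does. Given the date and group size, I would expect these to be C241T, C3037T, C14408T and A23403G (spike D614G), but take the actual identities from your alignment to Wuhan-Hu-1.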